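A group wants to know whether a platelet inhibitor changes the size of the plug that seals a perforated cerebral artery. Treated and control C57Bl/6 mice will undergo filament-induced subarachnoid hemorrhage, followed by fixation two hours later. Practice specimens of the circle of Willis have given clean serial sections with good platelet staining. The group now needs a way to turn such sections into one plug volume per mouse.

Cut the artery flush with the carotid canal, under direct vision, and keep it through the bifurcation and both branch origins. The reason follows from how the plug arises.

A plug forms where the filament exits. A stiff filament tends to travel straight, whereas following the vessel requires a turn of 180° minus the angiographic angle. In C57Bl/6 mice, the internal carotid demands a turn of roughly 50 to 60 degrees just inside the skull. This plausibly explains why most exits appear there, short of the bifurcation.

Volume equals the sum of plug areas multiplied by section spacing. Any plug left on the skull base contributes nothing to that sum, so a bifurcation block can yield a false zero and obscure a drug effect. Section from the proximal end, and calculate volume only for a complete plug over a breach bounded by intact wall. Otherwise, examine the remaining stump.

The bend's role is unproven, and exits vary between mice and probably with strain or filament diameter. Verify yours beforehand by dissecting freshly euthanized animals with the filament still inserted.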